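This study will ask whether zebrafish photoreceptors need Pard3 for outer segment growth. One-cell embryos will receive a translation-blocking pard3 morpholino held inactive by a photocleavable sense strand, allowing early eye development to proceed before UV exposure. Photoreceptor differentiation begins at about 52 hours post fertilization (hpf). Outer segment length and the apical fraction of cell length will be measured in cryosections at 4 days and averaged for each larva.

A quick reading of normal outer segments after exposure at 50 hpf would declare Pard3 dispensable, although the protein might never have been depleted. Activation at around 42 hpf or beyond appears to yield little or no 4-day phenotype, on evidence that remains anecdotal.

The primary comparison will therefore use embryos given at least 20 minutes of UV at 30 hpf, a timing that more than halves the apical fraction. Injected, unirradiated siblings will be the reference, to account for possible cage leakage.

We will accept a batch if apical domains shrink, retinal layers remain intact and enough photoreceptors survive for scoring. Because this treatment removes about half the rods, we will report rod counts alongside lengths and state that the measurements describe surviving cells.

Sections from each batch will also be stained for Pard3. Unchanged outer segments will count against a requirement only where protein loss is confirmed. Wherever Pard3 persists, we will classify a negative result as inconclusive and repeat the knockdown.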